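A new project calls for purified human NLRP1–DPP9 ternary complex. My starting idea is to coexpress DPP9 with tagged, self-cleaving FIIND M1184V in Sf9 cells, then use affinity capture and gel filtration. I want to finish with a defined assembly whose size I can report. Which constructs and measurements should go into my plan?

I should coexpress SUMO–UPA too, with SUMO fused directly to residue 1213. Without it, free UPA is limiting in this system: FIIND and DPP9 pull down and coelute, yet SEC–MALS shows essentially DPP9 dimer. After purifying, I will reinject the fractions for SEC–MALS, looking for a leading species of roughly 250 kDa rather than DPP9's 200 kDa. Results differ between labs, so I will check a small preparation without SUMO–UPA alongside. The extra construct stays unless that control also gives the heavier species and I confirm its composition.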